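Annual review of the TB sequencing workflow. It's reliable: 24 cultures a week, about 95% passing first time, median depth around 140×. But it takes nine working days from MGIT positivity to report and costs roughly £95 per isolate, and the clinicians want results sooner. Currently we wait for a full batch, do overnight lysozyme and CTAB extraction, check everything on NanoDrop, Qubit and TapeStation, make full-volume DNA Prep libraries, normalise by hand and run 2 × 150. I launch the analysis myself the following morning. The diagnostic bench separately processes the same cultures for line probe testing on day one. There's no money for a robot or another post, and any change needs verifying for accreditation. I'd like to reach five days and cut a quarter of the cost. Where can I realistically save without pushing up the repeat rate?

Five days looks achievable, mainly by cutting waiting time, and smaller library reactions offer the best chance of saving the £24 you need.

- Extract cultures as they flag, replacing overnight lysozyme and CTAB with bead beating and magnetic bead clean-up. This should save one to two days.
- If the line probe bench uses GenoLyse, pilot their leftover lysate, since one lysis could serve both tests. Although alkaline, it can give good DNA Prep libraries after ethanol precipitation and a 1× bead clean-up. Reliability on routine leftovers is uncertain, so check yield and mapped fraction, especially if the cells aren't washed and DNase-treated first.
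- Run twice weekly on fixed days. Price this first, because extra flow cells could erase your savings unless you use smaller ones or share runs.
- Verify half-volume DNA Prep, which roughly halves library reagent costs.
- Keep Qubit, but reserve NanoDrop and TapeStation for troubleshooting and the final pool. With at least 100 ng input, scaled for reaction volume, libraries largely self-normalise and can be pooled by volume.
- Aim for a median of 80 to 100×, keeping 2 × 150. Downsample existing data first to check your weakest samples and minority resistance calls. This only saves money with cheaper or fuller flow cells.
- Trigger analysis automatically when the run finishes.

Have the diagnostic bench set aside a separate heat-killed aliquot on day one, for your own extraction or as a backup to their lysate.

I'd automate analysis first, then verify the bench changes together on 24 to 48 previously sequenced isolates, including resistant and scanty cultures. Compare coverage, resistance calls, SNP distances and first-pass rate, and retain CTAB for repeats.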